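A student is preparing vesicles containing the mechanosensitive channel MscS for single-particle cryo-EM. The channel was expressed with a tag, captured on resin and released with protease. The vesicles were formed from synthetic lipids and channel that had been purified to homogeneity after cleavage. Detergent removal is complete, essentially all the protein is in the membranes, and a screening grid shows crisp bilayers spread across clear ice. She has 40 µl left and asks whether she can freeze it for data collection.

Start from what forms the image. Electrons pass through the whole ice layer, so each particle image contains the channel, its membrane, and everything dissolved above and below it. Randomly placed solutes contribute fluctuations but no channel signal. For independent sources, total noise variance is the sum of the ordinary imaging variance and the variance from that extra material.

When vesicles are made by sonicating cells and taken directly off affinity resin, the second term can matter, probably because protease, cellular proteins and fragments accompany them. These are smaller than vesicles, so it follows that one should run a size-exclusion column and freeze the void peak.

Here, however, the vesicles were assembled from synthetic lipid and homogeneous protein. Lysate and protease were gone before any vesicle existed, leaving no appreciable source for that term, and the clear screening images agree. A column would dilute her sample with little to remove.

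She should freeze the preparation as it is, using the support and blot time that gave the good screening grid, and collect her data.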